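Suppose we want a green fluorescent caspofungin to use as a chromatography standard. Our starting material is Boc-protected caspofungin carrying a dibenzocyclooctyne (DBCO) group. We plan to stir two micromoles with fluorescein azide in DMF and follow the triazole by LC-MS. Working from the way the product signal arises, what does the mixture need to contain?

The product signal comes from triazole, so start with the step that forms that ring.

A terminal alkyne reacts extremely slowly with an azide at room temperature. Useful conversion requires a catalyst, and in the usual click reaction it therefore depends on active copper(I). This is where Boc-protected propargyl caspofungin can disappoint: with no copper ligand it can give no fluorescein conjugate, while adding 2,2′-bipyridine can give a good yield. The outcome varies among labs, so that reaction calls for bipyridine plus a small ligand-free comparison.

Our alkyne, however, sits in the strained ring of DBCO. It is already bent toward the geometry needed for cycloaddition and reacts with the azide directly. The rate law is

rate = k[DBCO peptide][azide].

Copper appears nowhere in this expression. A copper ligand consequently has nothing to act on, whatever causes the trouble with the propargyl compound.

Mix the peptide with a modest excess of fluorescein azide in DMF, shield it from light and stir at room temperature. When LC-MS shows that the peptide is consumed, purify the conjugate as usual.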